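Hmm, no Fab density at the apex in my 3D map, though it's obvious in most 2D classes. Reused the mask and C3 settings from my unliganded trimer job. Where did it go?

Most likely it was averaged away by C3, with the old mask cutting off what remained. An apex Fab often binds one per trimer, on or near the threefold, so symmetry smears it over three positions. Its presence in most 2D classes says the complex is fine.

For a quick check, open the unmasked, unsharpened map at a low threshold and overlay the mask. Density beyond the mask edge implicates masking, while a weak plume or three faint lobes suggests symmetry averaging.

Then run ab initio reconstruction in C1 with two or three classes, and refine the Fab-bound class in C1 with a fresh, generous mask. Avoid the unliganded reference. Check that the box and any spherical mask clear the Fab, which adds about 70 Å, and re-extract if needed.

If the Fab is still smeared, the trimer is probably dominating alignment. Use symmetry relaxation, or expand the C3 particles and classify without alignment into four to six classes with a wide mask above the apex. Keep one Fab orientation, remove duplicate particles and refine locally in C1. Return to C3 only if you see three equivalent Fabs.

If it stays weak beyond the variable domains, that is ordinary elbow flexibility, and local refinement on the Fv and apex should give you the best view of the epitope.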